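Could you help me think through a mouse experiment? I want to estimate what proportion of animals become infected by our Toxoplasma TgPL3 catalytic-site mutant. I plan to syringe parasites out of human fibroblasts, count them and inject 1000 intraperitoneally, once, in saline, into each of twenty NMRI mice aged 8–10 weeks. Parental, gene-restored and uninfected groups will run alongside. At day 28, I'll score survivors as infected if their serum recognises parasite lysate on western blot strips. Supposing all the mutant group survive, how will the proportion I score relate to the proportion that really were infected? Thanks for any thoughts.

Your blot records an antibody response, so I would ask whether anything in the syringe could produce one without infection, and whether an infection could go unnoticed.

Syringing and time in saline will kill some parasites, and dead ones still carry antigen. But 1000 tachyzoites contain very roughly ten nanograms of protein, divided among many different proteins and given once without adjuvant. Convincing responses to killed parasites generally take orders of magnitude more, often with boosting. A live infection supplies that antigen by multiplying, so the dose alone is very unlikely to give a convincing strip. If handling leaves a mouse with no viable parasites, it should be both uninfected and seronegative, and your score will still be right.

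Syringing also releases fibroblast debris, and some culture serum may come along. Since your blot lysate may contain the same material, antibodies to human or bovine proteins could look like a positive result. However, reaching 1000 parasites normally means diluting the harvest thousands of times, leaving traces that are poorly immunogenic in one injection. At most I would expect an occasional faint band, quite unlike the strong, multiple bands of infection. The uninfected sera will show you the ordinary background.

In the other direction, the mutant could be cleared before it provoked antibodies. That would require an almost immediately abortive infection, whereas yours grows well enough to be propagated in fibroblasts. Even strongly attenuated parasites that replicate in mice usually cause clear seroconversion, and 28 days is ample for IgG to develop.

With all twenty surviving, no animals drop out of the denominator, so the proportion you score should closely match the proportion really infected, and will probably be identical. A positive strip means that the mouse became infected, whether or not it still carries parasites at day 28.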